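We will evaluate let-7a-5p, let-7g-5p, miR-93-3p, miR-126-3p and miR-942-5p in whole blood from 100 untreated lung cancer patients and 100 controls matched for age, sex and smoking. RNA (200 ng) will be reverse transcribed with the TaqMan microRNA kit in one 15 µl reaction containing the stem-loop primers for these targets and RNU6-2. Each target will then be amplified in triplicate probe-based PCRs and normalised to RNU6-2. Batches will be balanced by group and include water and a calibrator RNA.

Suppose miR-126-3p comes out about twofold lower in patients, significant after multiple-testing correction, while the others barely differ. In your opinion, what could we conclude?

The obvious reading is that whole-blood miR-126-3p, relative to RNU6-2, is about half as abundant in untreated lung cancer patients as in comparable controls. The sample size, matching, balanced batches and correction for multiple testing all support this.

Could six primers sharing one reverse transcription have created the difference through competition or mispriming? They would have to affect miR-126-3p differently in patients and controls. Every sample receives the same primer pool and RNA input, so any consistent change in efficiency cancels in the comparison. Stem-loop primers are routinely pooled and are in large excess over their targets, and each PCR adds specificity through its own primers and probe. Cross-reaction is most plausible between the two let-7 sequences, which would not affect miR-126-3p. The four unchanged targets also argue against a general shift in reverse transcription or in RNU6-2.

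The straightforward reading holds. Lung cancer is associated with roughly twofold lower relative miR-126-3p in whole blood in this population, making it a candidate marker for independent validation.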